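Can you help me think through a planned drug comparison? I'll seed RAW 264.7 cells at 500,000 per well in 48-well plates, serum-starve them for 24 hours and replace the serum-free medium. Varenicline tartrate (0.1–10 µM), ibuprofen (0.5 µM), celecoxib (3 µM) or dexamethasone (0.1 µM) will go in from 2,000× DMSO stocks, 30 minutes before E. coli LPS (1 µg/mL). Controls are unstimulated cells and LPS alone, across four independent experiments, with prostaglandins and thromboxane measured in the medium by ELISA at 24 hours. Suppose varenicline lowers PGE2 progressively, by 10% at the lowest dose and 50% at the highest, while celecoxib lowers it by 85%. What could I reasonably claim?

Let's start with what we measure. PGE2 in the medium reflects 24 hours of arachidonate release, COX-2 induction and synthase activity. Provided LPS raises it well above the unstimulated level, celecoxib's 85% reduction tells us that production is largely COX-2 dependent and that we can detect its inhibition.

Could the solvent explain the varenicline effect, given that we have no vehicle control? A 2,000-fold dilution leaves 0.05% DMSO, which is very unlikely to halve PGE2. Also, if each dose comes from its own 2,000× stock, every treated well gets the same amount, so DMSO cannot produce the progression from 10% to 50%. It might contribute to the first 10%, and matching DMSO in the LPS wells is easy.

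Could we simply have fewer cells? These are dense cultures spending 48 hours without serum, but the LPS controls share that stress. Varenicline itself would have to remove something like half the producing cells, which is unlikely at 10 µM. A viability reading at harvest would confirm that.

So we could reasonably claim that varenicline pretreatment reduces LPS-stimulated PGE2 accumulation in serum-starved RAW 264.7 cells in a concentration-dependent way, reaching about half at 10 µM, a smaller effect than that of 3 µM celecoxib. We wouldn't lean on the 10% alone, since it is within ordinary ELISA variation, or call 10 µM a fitted IC50 without a plateau. The comparison applies to the concentrations tested, and doesn't establish direct COX inhibition, nicotinic receptor involvement or benefit in patients, whose plasma levels lie around or below our lowest dose. If thromboxane and the other prostaglandins fall too, we would look towards a shared upstream step, such as arachidonate supply or COX-2.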